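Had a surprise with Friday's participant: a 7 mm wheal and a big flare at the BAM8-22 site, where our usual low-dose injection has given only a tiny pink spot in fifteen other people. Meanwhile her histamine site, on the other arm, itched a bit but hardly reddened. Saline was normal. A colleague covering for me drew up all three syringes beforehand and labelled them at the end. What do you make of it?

My bet is that the histamine and BAM8-22 syringes were swapped. Each site gave the response expected of the other, and labelling all three at the end provided the opportunity.

Unusual mast cell sensitivity or an overconcentrated BAM8-22 dilution could explain the wheal. An antihistamine or an injection placed too deep could explain the weak histamine response. However, you would need two things to go wrong together, and an antihistamine should have dampened both sites.

Ask your colleague to walk through the preparation, and check the vials and dilution record. If the syringes survive, keep them, as testing the residue for histamine or peptide could settle it. Also check that the participant's reaction resolved, and ask about medication and previous hives.

If your protocol allows and she agrees, repeat at fresh sites with newly prepared, independently checked syringes. Normal responses would support a swap. If she wheals to BAM8-22 again, stop dosing her and have the study clinician review it. Should another participant react too, suspect the stock.

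Record Friday as a suspected administration error, report it under your deviation procedure, and leave those data out of the main analysis rather than switching the labels. From now on, have each syringe labelled as it is filled, with only one vial on the bench at a time.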